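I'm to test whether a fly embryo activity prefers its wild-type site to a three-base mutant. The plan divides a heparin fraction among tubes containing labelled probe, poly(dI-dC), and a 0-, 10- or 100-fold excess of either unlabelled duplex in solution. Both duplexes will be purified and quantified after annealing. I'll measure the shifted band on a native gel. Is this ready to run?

Unequal competitor concentrations are the obvious concern, but quantifying the finished duplexes covers that.

Dividing an extract between wild-type and mutant DNA does remind me of pull-downs, where a support accumulates molecules through many loose contacts. Beads holding vesicles, for instance, adsorb RNA that then passes for vesicle cargo. DNA beads collect bystander proteins that hide a factor, and the mutant set catches some factor too, which is the reason for crossing supernatants onto opposite beads.

All of that requires a capture support, and my competitors are dissolved. No beads will carry proteins into an eluate, and I have no protein lists to subtract. I'll run the series as written, and read stronger competition by the wild-type duplex as sequence preference.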